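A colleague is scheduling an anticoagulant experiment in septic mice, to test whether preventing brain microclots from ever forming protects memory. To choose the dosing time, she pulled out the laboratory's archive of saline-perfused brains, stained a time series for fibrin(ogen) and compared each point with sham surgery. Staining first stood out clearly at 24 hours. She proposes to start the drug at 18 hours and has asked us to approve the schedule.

Sections like these are made by driving fluid through the circulation until the blood is gone, so they show the clot that held on. Earlier coagula that drift or attach weakly are likely to be lost, and perfused shams give no warning of it. Clotting could therefore be well under way by 18 hours. If the drug then failed, she might dismiss prevention without ever having tested it.

The schedule should wait for an onset estimate made without flushing. She should image septic and sham mice through a thinned skull at several earlier times, without heparin, using fluorescent fibrinogen and an Evans blue plasma label. Two-photon stacks at four to six sites and recordings of 15–45 minutes will let her score travelling aggregates apart from stationary blocks. If the first session is positive, she needs an earlier one. Dosing should begin before the earliest excess over shams.

Washout has not been directly established, and imaging covers only superficial cortex. Perfusing and staining the imaged brains will show whether her usual sections overlook the early stage.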